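A protein that is no more concentrated in isolated algal oil droplets than in control fractions is easily written off as a contaminant. Yet it may be the droplets' main coat protein, possibly diluted by impurities and shed into the controls. Abundance and microscopy can rescue it. In general, making a usual property compulsory removes the true cases that lack it.

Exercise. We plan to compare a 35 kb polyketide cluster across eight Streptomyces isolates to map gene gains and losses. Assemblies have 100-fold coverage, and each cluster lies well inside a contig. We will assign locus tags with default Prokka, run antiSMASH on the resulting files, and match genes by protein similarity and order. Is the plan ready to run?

Solution. The matching step sees only candidates that an earlier program has accepted. If acceptance depends on a property that most, but not all, real genes have, the remainder will be scored as missing.

For droplet proteins the compulsory property is enrichment. In Prokka it is freedom from overlap with a predicted RNA. One doubtful antisense tRNA can remove a conserved enzyme gene, and antiSMASH carries the omission forward. Our map could then show an evolutionary loss on a branch where the gene is intact. Loosening the similarity threshold wouldn't help, since there would be no protein to match.

The plan therefore needs a different input. Supply all eight unannotated assemblies:

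`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir <results> <assembly FASTA>`

Prodigal then calls genes without the overlap filter. Build the table from those calls, and add Prokka's tags afterwards by coordinates and strand, flagging genes found by only one method. Verify each remaining absence with tblastn before marking it as a loss.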